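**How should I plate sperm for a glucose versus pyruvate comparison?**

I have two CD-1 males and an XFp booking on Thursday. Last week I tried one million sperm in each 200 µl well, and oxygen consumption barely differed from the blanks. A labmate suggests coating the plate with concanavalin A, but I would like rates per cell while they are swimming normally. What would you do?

**Best answer:** Skip the coating and load about 8 × 10⁶ sperm per well. The XFp reads a 2 µl pocket, so it saw only 1% of your swimmers. The heavier load sounds like a recipe for hypoxia, but mixing replenishes oxygen between readings, keeping respiration and acidification steady. This hasn't been established across strains, so check that your raw oxygen rebounds every cycle. Afterward, mix each well, count a sample, and divide the rate by (sperm per µl × 2 µl). Dividing by all eight million would leave you about 100-fold low.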